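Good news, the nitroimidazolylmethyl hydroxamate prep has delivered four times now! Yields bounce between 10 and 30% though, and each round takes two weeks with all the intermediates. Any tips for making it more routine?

Four successes means the route is workable, so the biggest gain is to stop starting from scratch. Make the stable early intermediates once at three to five times the scale, and store them dry and dark at -20 °C in single-use portions. Buy the nitroimidazole alcohol if you can, since making it is usually the slow, erratic part. Otherwise, run the diazotisation in small parallel batches, because it evolves heat and gas and nitroimidazoles can be energetic.

If you currently go through O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, its instability could explain the yields, and cold storage may not help. Make the hydroxamic acid first, with other nucleophilic nitrogens protected, and alkylate that instead. NaH in dry DMF at -5 °C for 20 minutes, then fresh chloromethyl nitroimidazole overnight at room temperature, is a good starting point to pilot on your scaffold. Use only about one equivalent of each to limit overalkylation. NaH in DMF can run away, so keep batches small and never heat them.

For the scatter, compare your four runs step by step and work on whichever step varies most. A crude NMR with an internal standard will show whether you lose material in the reaction or the purification. Poor conversion usually calls for drier solvent and fresher reagents, while poor recovery calls for trituration or reverse phase instead of silica.

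Keep a few milligrams of each intermediate as a reference, so that most checks become a quick co-spot.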